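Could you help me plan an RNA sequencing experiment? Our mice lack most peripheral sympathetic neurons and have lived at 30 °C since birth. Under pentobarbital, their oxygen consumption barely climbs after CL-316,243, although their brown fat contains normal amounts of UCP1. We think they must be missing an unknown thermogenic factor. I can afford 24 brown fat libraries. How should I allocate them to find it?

Hold the libraries until you know the fat is defective. Pentobarbital can make sympathectomized mice respond poorly despite healthy fat, probably by restricting oxygen delivery, although that explanation remains unproven.

Retest them awake at 33 °C. Allow 90 minutes of acclimation, give saline to assess handling, let expenditure settle, and inject CL-316,243 (1 mg/kg, subcutaneously). Compare the rise above baseline at roughly 40–180 minutes. Then measure agonist-stimulated respiration in freshly digested brown fat. If that is normal, along with depot mass and respiratory chain proteins, you would probably be sequencing the wrong tissue.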